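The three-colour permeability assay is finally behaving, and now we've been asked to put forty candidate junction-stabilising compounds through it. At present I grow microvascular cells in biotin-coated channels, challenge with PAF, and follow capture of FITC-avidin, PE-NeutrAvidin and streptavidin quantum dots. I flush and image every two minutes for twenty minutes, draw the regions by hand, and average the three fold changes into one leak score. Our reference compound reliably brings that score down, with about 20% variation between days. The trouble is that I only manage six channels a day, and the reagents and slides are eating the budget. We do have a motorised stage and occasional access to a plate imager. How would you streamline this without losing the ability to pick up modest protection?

I would screen in 96-well plates with one probe at one endpoint, and save the channels for confirming hits. Keep FITC-avidin, which is cheap and roughly albumin-sized. Drop the dots, which appear to cross through cell bodies and so may not register junctional protection. The three probes also compete for biotin, and averaging their fold changes can dilute a size-selective effect. First reanalyse your existing runs to check that FITC alone detects the reference compound, and pick the time with the best separation before capture plateaus.

Grow confluent monolayers on biotinylated gelatin in black, clear-bottomed plates. Pretreat for 30 minutes, starting at 10 µM in 0.1% DMSO, then add enough PAF to give 70 to 80% of maximal leak. At your chosen time, add about 25 µg/mL FITC-avidin for three minutes, wash, fix and stain nuclei. Use a multichannel pipette to keep timing even.

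Two plates hold all forty in duplicate using only inner wells, with six each of unchallenged, PAF-only and reference controls per plate. Repeat on three days with shuffled positions, normalising within each plate. Acquire fields automatically and apply one threshold in Fiji or CellProfiler, flagging cell loss. Fixed plates can wait for the imager or go on your motorised stage.

Before committing, check that a pilot plate detects a weakly protective reference dose. If the response needs flow, use the same single endpoint in parallel channels. Finally, take the best five or so through dose responses and your channel assay, scoring FITC-avidin and PE-NeutrAvidin separately to assess junctional size selectivity.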